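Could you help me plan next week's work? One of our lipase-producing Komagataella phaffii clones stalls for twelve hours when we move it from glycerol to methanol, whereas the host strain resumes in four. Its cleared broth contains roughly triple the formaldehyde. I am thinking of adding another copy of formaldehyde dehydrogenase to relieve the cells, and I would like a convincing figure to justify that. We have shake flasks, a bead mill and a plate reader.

Before cloning anything, find out whether the yeast actually holds excess formaldehyde. A stalled clone could shed triple the amount while keeping a normal internal pool and full viability.

1. Seed clone and host densely, at OD600 0.2 or above, and confirm that host lysate reads clearly above blank.
2. Throughout the stall, take colony counts and 5 mL pellets every two to three hours. Remove the broth completely and assay its formaldehyde and formate.
3. Bead-mill in a small, known buffer volume, icing between bursts. Check breakage microscopically, since yeast walls are tough, and then clarify.
4. Give 50 µL lysate 20 minutes with 50 µL of 34 mM alkaline Purpald. Develop with a fixed volume of 33 mM periodate and compare with fresh standards at 550 nm.
5. Multiply by buffer volume and divide by the harvested cells' combined volume.

High internal values with falling survival would support your idea. Host-like values and survival, with formaldehyde and formate accumulating outside, point toward lost carbon. This interpretation rests on limited bacterial evidence, and lysates average all compartments, so check spike recovery and rely on your host comparison.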